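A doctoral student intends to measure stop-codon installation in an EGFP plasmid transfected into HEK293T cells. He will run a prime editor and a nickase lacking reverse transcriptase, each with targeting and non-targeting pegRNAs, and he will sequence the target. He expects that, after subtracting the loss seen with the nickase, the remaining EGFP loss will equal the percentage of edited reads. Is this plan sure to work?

His two assays sample different populations: protein comes only from expressed plasmids, whereas sequencing counts plasmids whether or not they were ever active.

**1. Must the corrected protein loss match the sequencing?**

No. The design is the right one, but it does not guarantee agreement. Protein loss can look larger than sequenced editing, and background is only one possible reason. Another is that plasmids that were never expressed or edited dilute the edited reads, understating editing among active copies. Subtracting a nickase value does nothing about that, so a remaining gap would not mean that the experiment had failed.

**2. Why keep the nickase groups, and how should he run them?**

A reporter-targeted Cas9 H840A nickase without reverse transcriptase gives modestly less EGFP than a non-targeted editor. Using only a non-targeting guide would assign this loss to editing, and RT-qPCR would miss it because reporter mRNA stays similar.

He should put both pegRNAs in the same GFP-free backbone. A starting mix for one well of a 24-well plate is 900 ng of editor, 300 ng of pegRNA plasmid and 30 ng of reporter, with equal DNA amounts in the nickase wells. All four groups are harvested at 48 hours. Any additional pegRNA needs its own nickase control.

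**3. What can he conclude from the results?**

If the nickase leaves less EGFP when targeted than when non-targeted, targeting background is real in his cells, although its mechanism is unknown. If both nickase groups lie equally below the non-targeted editor, the plasmid swap accounts for it. If neither is lower, he has detected no background.

For efficiency, he needs more than 50,000 reads per amplicon and must divide those with the intended edit and no indels by all mapped reads. He should go ahead, quote that fraction as efficiency, and show the protein results alongside it without forcing a match.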